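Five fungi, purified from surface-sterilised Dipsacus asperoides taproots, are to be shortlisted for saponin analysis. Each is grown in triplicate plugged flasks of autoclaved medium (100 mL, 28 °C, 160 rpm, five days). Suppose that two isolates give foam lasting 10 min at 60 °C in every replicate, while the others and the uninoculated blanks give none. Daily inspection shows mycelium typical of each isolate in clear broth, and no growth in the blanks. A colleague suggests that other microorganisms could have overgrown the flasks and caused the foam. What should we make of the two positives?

Persistent foam reports surface-active material, whoever made it, so a contaminant such as a surfactant-producing Bacillus could in principle be responsible. However, it would have to grow substantially in all six flasks of two isolates while leaving no foam in the other nine or the blanks. Bacterial or yeast overgrowth would cloud the broth, even if it arrived with the inoculum, and an overgrowing mould should change the mycelium's appearance. Clear broth and typical growth every day make this explanation unlikely.

The other question is whether these fungi could give foam without saponins. The blanks exclude the medium, and the three negatives show that fungal growth alone is insufficient. Persistence at 60 °C weighs somewhat against ordinary protein foam, although hydrophobins and other fungal surfactants can survive warming. That limits chemical identification, but does not undermine a screen intended to choose candidates for analysis.

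The two positives are best read as reproducible production of foaming material by the isolates themselves. Both should be shortlisted as presumptive saponin producers, with the planned analysis, such as LC-MS of butanol extracts, establishing whether that material is saponin.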